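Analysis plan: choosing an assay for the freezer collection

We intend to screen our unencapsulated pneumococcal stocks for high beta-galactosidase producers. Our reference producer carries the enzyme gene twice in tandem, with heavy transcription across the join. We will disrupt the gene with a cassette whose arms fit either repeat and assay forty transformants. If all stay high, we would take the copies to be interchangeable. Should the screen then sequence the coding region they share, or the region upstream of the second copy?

Forty high readings cannot make that choice. In pneumococcal duplications of this kind, every recovered insertion can lie in the first copy, while new upstream sequence keeps the second highly expressed. Why recovery is so uneven is unknown. Treating the copies as interchangeable could make us screen the wrong DNA.

We will therefore locate the cassette in about twelve clones from several transformations, using a PCR specific to each copy and another across the junction, alongside the parent. Clones with two insertions or no junction will be dropped.

If both single knockouts are present, we will compare enzyme activity in independent clones of each. If only first-copy knockouts appear, we will try a homology arm unique to the second position, although that is an unproven fix. Failing that, we will compare GFP reporters with no promoter, the native promoter, and the junction plus that promoter. A brighter junction reporter would implicate the second copy without proving it necessary.

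We will screen the upstream region if these tests point to the second copy, and order neither assay on unmapped results.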